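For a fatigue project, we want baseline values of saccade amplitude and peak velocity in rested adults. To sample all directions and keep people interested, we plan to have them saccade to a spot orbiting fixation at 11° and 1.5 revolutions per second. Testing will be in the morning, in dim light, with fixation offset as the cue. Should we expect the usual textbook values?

Those values come from stationary targets, and you are carrying them over to a moving one. Being able to follow a stimulus doesn't guarantee a normal movement towards it. Where the movement has the tighter limit, the task itself can produce what looks like impairment.

Your spot is within the attentional limit of about 2 rev/s, but it moves at just over 100°/s. Expect amplitudes around 6.5°, where a stationary spot would give about 10.5°. Expect more scatter too, along with curved paths and peak velocities that are low even for those amplitudes. Why this happens is unresolved. Your rested volunteers could look tired before you had done anything to them.

If you keep the orbit, set its speed by how much amplitude you can afford to lose. Gain, or amplitude divided by radius, is about 0.85 at 20°/s, which for you means 0.29 rev/s. For a baseline I'd prefer 0.90, at about 9°/s or 0.13 rev/s. The shortfall appears to depend mainly on linear speed, so larger orbits need proportionally lower rates.

Treat those rates as provisional. Pilot speeds around them alongside stationary spots at several eccentricities, and keep short saccades. For each person, fit peak velocity = a√amplitude to the stationary trials. Slow the spot further if moving-target saccades fall below that curve or miss your chosen gain.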